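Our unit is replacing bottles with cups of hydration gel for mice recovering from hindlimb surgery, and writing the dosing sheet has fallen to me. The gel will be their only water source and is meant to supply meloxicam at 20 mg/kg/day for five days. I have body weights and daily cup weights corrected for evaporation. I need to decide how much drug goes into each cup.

Mice take most of their water at night, and meloxicam in their blood halves about every 2.3 hours. Gel should therefore share the bottle's weakness: six hours without intake leaves 0.5^(6 ÷ 2.3), or 16%. Even with perfect cup weights, I expect daytime levels below the estimated therapeutic range, which plasma collected just before lights-off could confirm.

I cannot simply add more, since five days at this dose can already cause gut injury and serious illness, especially in females. I will ask our veterinarian for another drug or route before writing the sheet.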